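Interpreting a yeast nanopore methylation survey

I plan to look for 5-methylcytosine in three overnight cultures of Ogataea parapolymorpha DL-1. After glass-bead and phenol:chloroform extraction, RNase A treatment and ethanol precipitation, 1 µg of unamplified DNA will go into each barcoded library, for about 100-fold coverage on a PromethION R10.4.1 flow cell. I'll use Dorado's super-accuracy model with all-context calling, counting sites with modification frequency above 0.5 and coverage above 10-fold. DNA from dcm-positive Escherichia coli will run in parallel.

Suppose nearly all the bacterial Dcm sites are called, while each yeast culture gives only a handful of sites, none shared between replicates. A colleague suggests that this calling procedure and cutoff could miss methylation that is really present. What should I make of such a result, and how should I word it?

Let's follow a methylated cytosine from the flask to the pore. Overnight, its cell runs short of nutrients and slows down. Could the mark disappear before harvest? Passive loss needs replication, so slower division would, if anything, let a methyltransferase catch up, and a few minutes in the centrifuge offer little chance of erasure. Then beads break the cell and phenol denatures its enzymes. The methyl group sits on a stable carbon-carbon bond that survives extraction, RNase and ethanol. We never amplify the DNA, so it reaches the pore intact.

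Would the caller then overlook it? Our bacterial control shows that the workflow recognises 5mC in CCWGG. Sensitivity varies with sequence, but to hide a well-methylated genome, an all-context model would have to miss about half the modified reads or more at virtually every site. That is unlikely, and at 100-fold depth, our coverage filter excludes very little.

Now suppose our cytosine is methylated in only one cell in ten. It may be read correctly, yet its position falls below the 0.5 cutoff. Here your colleague has a point, and the almost fully methylated Dcm sites don't test that situation. This limits the scope of our claim, but gives us no reason to suspect hidden methylation, particularly as many budding yeasts lack detectable 5mC. Meanwhile, a handful of unshared calls among millions of cytosines is what we would expect from calling errors.

We should therefore accept this as a sound negative and write: "Nanopore sequencing of native DNA from three overnight cultures of O. parapolymorpha DL-1 detected no reproducible 5mC sites (modification frequency above 0.5, coverage above 10-fold), whereas nearly all Dcm sites were detected in the E. coli control. This is consistent with an absence of 5mC under these conditions, although low-frequency methylation is not excluded."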